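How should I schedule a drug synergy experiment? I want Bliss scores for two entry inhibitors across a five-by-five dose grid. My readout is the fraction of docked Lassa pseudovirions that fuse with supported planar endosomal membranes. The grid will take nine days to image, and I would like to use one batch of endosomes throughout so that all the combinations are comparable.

One batch will do, provided you keep it at 4 °C. Avoid making −80 °C aliquots, because thawed endosomes can form defective membranes where docking looks normal but fusion is gone, leaving nothing to score. Refrigerated stock lasts up to two weeks and loses roughly a quarter of its fusion permissiveness. That estimate has limited support, so check membrane smoothness and vehicle fusion daily. Feed your Bliss calculation with 1 − (treated fraction / same-day vehicle fraction), or aging could make late combinations look synergistic.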